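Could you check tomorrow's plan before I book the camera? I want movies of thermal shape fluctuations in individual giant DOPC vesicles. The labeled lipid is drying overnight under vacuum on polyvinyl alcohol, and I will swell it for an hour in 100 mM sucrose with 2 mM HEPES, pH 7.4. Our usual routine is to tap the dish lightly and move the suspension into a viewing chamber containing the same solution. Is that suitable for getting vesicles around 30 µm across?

Yes, keep your routine. Tapping causes trouble when vesicles have been swollen in roughly 150 mM NaCl, as with PBS or HEPES saline. They then sit on the film as crowded hemispheres and come away in bunches, so one has to use little lipid and lift them off by gentle pipetting. Your solution contains only sucrose and 2 mM HEPES. Sucrose adds no ions, so you have low-salt conditions and can expect separate, closed spheres that a light tap will free.

Let the DOPC swell for the hour at room temperature. Meanwhile, expose the viewing chamber to 3 mg/ml beta-casein for five minutes to keep vesicles from rupturing on the glass, and rinse it with your sucrose buffer. Tap the dish gently and carry the suspension across with a cut tip.

Sizes will vary, but 30 µm is well within the usual range. Choose vesicles that visibly fluctuate and have no internal tubules or attached debris, and record your movies. You can book the camera.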